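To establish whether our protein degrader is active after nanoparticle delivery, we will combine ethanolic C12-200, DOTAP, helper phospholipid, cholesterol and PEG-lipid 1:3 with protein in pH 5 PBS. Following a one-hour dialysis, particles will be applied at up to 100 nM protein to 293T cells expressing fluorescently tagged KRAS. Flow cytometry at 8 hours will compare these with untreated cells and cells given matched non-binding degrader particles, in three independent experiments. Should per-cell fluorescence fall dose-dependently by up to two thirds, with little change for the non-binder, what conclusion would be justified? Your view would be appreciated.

If this result misled you despite a quiet non-binder, something would have to dim the cells only with the active preparation. Membrane damage is one candidate, since DOTAP and C12-200 can be toxic. However, your matched particles carry the same lipids, and membrane-anchored KRAS does not readily leak out. Toxicity would have to be both severe and confined to one preparation to remove two thirds of the signal from intact cells. That is unlikely, and ordinary live-cell gating covers it.

The step your controls cannot see comes after binding, because the non-binder does not distinguish ligase activity from the effects of occupying KRAS. Yet binding or relocating KRAS should leave its fluorophore glowing, and flow cytometry measures the whole cell. Neither is likely to explain so large a fall in eight hours.

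You would be justified in concluding that the particles deliver functional degrader to the cytosol, causing dose-dependent, binding-dependent depletion of tagged KRAS, most plausibly by degradation. Enough protein evidently survived the ethanol, pH 5 and dialysis to work. A catalytically dead variant or proteasome inhibitor would establish the route, and an immunoblot would extend the claim to endogenous Ras, but your design answers the question you set.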